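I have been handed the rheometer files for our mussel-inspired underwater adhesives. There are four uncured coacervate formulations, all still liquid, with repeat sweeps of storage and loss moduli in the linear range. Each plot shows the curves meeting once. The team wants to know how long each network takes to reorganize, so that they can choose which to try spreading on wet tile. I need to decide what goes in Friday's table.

My first instinct is to take one over the frequency where the curves meet. But that assumes a single relaxation, and these chains may change shape much faster than they change partners. If the quick process carries more than about a quarter of the slow one's viscosity, I would mostly be timing the quick one.

How wrong could I be? On paper, modes at 0.1 and 3 s with matching viscosities give an inverse crossover near 0.11 s, almost thirty times too short. That could easily put the adhesives in the wrong order. The low-frequency limit of G′/(ωG″) will not rescue me, since it averages the times by viscosity.

So I need the whole curves. I will put ω in rad/s and fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] alongside G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using one nonnegative set of two viscosities and two times, with τ₀ < τ₁. Log residuals will stop the largest moduli from dominating, and varied starting values will help expose local minima.

Next I will ask whether the extra parameters earn their place, judging by residuals and an information criterion. An unresolved τ₀ gets fixed at zero, and if one mode does the job, I will use it.

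For error bars, I will bootstrap the repeats. I also need 1/τ₁ inside the measured window. If it is outside, or the interval is huge, I will request slower sweeps. Then I will compare η₀ + η₁ with the low-frequency plateau of G″/ω, and with bead tracking if there is spare material. Anything that was setting during measurement may not have one meaningful time.

Friday's table will be ordered by τ₁, with columns for its interval, τ₀, and η₀/η₁. Formulations I cannot distinguish will stay unranked. A footnote will explain that equating τ₁ with network reorganization is an inference.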